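Weighing out arginine-rich calf thymus histone is meant to deliver a known dose of histone H3. Related histones purify together, however, and the powder can be mostly H4 and H2 variants, whose effects are then credited to H3. Any measurement that accepts several things will exaggerate the one on the label.

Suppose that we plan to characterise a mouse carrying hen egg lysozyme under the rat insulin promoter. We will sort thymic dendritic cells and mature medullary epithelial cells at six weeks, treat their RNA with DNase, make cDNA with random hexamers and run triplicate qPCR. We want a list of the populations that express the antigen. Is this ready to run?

This assay also accepts more than its label implies, and whatever else it admits will be booked as message. Hexamers copy both the coding (sense) RNA and any antisense RNA, which give the same PCR product. Sense RNA, like H3 in the powder, could be a minor ingredient, making our list too long.

For lysozyme this is only a suspicion, but there is a precedent. RIP-mOVA thymus gives ovalbumin signal in several antigen-presenting subsets, including dendritic cells, possibly through antisense transcription. RIP-OVAhi, with the same promoter, gives it only in mature medullary epithelium. Neither promoter nor tolerance experiments can replace checking each line and strand, so amend the plan:

1. Survey every relevant population beside matching nontransgenic cells, reserving RNA.
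2. If unexpected positives appear, reverse-transcribe separately with the reverse primer for sense and the forward primer for antisense.
3. Include enzyme without primer, and use tagged primers if this background is substantial.
4. Report sense copies and their share of the total, using standard curves.
5. Validate by in situ hybridisation for sense RNA with cell markers.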